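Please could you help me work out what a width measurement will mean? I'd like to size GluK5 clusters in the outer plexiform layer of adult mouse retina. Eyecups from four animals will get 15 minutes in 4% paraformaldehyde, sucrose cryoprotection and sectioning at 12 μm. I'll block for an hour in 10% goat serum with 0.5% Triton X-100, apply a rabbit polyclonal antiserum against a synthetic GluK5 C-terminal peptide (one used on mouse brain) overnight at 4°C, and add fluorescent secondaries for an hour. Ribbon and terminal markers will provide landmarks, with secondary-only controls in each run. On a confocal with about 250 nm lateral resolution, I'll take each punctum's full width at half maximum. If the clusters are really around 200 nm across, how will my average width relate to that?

Each punctum is the real cluster blurred by the microscope's point spread function. Because your clusters and the blur are similar in size, both contribute substantially. If both profiles are approximately Gaussian, their widths add in quadrature, so a cluster with a true full width at half maximum of 200 nm gives √(200² + 250²), or about 320 nm. If 200 nm instead means the edge-to-edge diameter of an evenly labelled disc, the result is nearer 280 nm.

The primary and secondary antibodies add a layer of roughly 10–20 nm on each side. After blurring, that increases the measured width by only about 10–25 nm, so optics remain the main source of enlargement.

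Measure isolated, in-focus puncta with pixels of about 50–80 nm, subtract local background and avoid saturation. Measure your actual point spread function using subresolution beads under matching conditions. You can then estimate the underlying width as √(measured² − PSF²), although this is sensitive to the calibration: a 320 nm reading gives 200 nm with a 250 nm blur, but about 155 nm with a 280 nm blur. Averaging more puncta improves precision without removing the broadening, and a direct size measurement would need STED or localization microscopy.

Expect your average to be roughly 280–340 nm, about one and a half times the true size, and report it as an apparent width.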